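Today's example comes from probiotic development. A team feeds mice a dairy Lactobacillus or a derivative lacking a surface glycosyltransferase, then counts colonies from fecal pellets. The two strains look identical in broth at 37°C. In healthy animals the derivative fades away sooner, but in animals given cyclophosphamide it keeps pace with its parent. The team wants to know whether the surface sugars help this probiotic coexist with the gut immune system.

Before you answer, ask how warm a mouse is. It rests at around 36.5°C and runs about at night at nearly 38°C. A strain with a weakened envelope might manage 37°C and fail one degree higher. Now add that cyclophosphamide can chill a mouse by about a degree. You could rescue that strain alone without immunity being involved. The support for this idea is slim and comes from fungi in lungs, so for a gut bacterium we have to test it.

Start with the experiment that matters most. Grow the parent, the mutant and a complemented strain at 36, 37, 38 and 39°C, adding your usual culture temperature if it differs. Do growth curves and spotted dilutions, because they can disagree. Put a calibrated probe into filled wells at the middle and rim of the plate, and aim for ±0.2°C. A reader running one degree cool could conceal everything.

Then take mutant rate over parent rate, from three or more independent runs. Does that ratio sink as things warm up? If so, locate the drop in half degrees and make sure restoring the gene repairs it.

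Now turn to the animals. Follow core temperature with and without drug, in light and darkness, from baseline to the end. Office-hours readings miss the peak. If relative growth and viability are flat across those temperatures, cooling is unlikely. If the ratio is poorer at untreated temperatures, be suspicious.

For each group, subtract mean log10 mutant counts from mean log10 parent counts. Both explanations predict a smaller gap with drug, so an interaction test won't choose for you. Instead, warm the treated mice to control temperatures and see whether the gap returns, or use a confirmed immune depletion that leaves temperature alone.

Finally, remember that cyclophosphamide also disturbs the mucosa and microbiota. Even rescue that survives warming could come from those changes.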